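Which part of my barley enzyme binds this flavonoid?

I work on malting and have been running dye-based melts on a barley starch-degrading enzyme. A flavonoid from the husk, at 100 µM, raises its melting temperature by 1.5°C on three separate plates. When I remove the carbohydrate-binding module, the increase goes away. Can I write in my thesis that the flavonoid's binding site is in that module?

Best answer: Not yet. A detergent clinging weakly to that module's hydrophobic surface could give the same pattern, just as reproducibly. Melt both constructs with 100 µM CHAPS, matching buffer and solvent, and subtract each vehicle's melting temperature. If CHAPS mimics your flavonoid, the melts cannot establish a site. Detergents can raise or lower melting temperatures, and labs report mixed results, so check direction and size on your enzyme. Whatever CHAPS does, name the module only after an independent method, such as surface plasmon resonance, shows saturable binding with plausible stoichiometry.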